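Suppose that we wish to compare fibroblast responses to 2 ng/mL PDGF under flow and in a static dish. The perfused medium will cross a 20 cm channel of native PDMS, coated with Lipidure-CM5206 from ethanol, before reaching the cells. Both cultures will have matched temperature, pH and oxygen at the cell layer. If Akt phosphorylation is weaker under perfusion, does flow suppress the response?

Poor gas exchange is commonly blamed in chips, but oxygen and pH are matched here. Notice instead that only one group's dose depends on a barrier layer, applied in a solvent that leaves its foundation practically unswollen. Such barriers probably lack a firm hold, so their protection cannot be assumed.

Only the perfused PDGF must pass the long PDMS wall. Whatever adsorbs there lowers its concentration, and a smaller dose could be mistaken for suppression by flow.

This MPC polymer, deposited from pure ethanol, can leave PDMS nearly as adsorptive as it was untreated. Apply it instead at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, which gives blocking resistant to ethanol washes and heat sterilisation, probably by swelling the wall and entangling the chains. Work in a hood after bonding, keep contact brief, and avoid the cell attachment area. Dry to constant mass, sterilise and rinse. Since the evidence rests on albumin, measure the PDGF leaving the channel over the stimulation period, and give the static culture that measured concentration.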